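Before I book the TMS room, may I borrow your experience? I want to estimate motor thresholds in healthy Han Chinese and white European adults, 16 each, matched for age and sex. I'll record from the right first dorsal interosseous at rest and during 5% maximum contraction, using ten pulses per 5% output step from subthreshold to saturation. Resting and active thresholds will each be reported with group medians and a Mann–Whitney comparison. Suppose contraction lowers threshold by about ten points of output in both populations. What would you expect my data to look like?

I first wonder what the contraction does besides bringing motor neurons closer to firing. It adds background EMG, which could pass for a small evoked response if I kept the resting criterion of 50 µV. That would exaggerate the threshold drop, but at 5% of maximum, the usual active criterion of about 200 µV with a time-locked waveform should separate response from background. Such light effort should cause little fatigue with breaks, and measuring rest first avoids lingering facilitation.

Then I consider the pulses, which might change excitability as well as probe it. Ten per step means roughly 100 to 150 per condition. Delivered at irregular intervals of about five seconds, they might shift amplitudes a little, but hardly enough to mimic or erase ten points of threshold.

Hair, a cap and the skull all separate the coil from the cortex, so percent output partly reflects anatomy. Average head shape could plausibly shift one group by several points, which matters if I want to interpret a group difference as cortical excitability. Within a person, though, that distance and the electrode placement are the same in both states, so the drop should survive.

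I would therefore expect sigmoid recruitment curves that shift left during contraction, with active thresholds about ten points, or two steps, below resting thresholds in both groups. As a rough, equipment-dependent illustration, resting medians might be 45–55% and active medians 35–45%, with most individual drops recorded as 5, 10 or 15 points. Values will cluster on your 5% grid, so the Mann–Whitney tests need to allow for ties. The groups will probably overlap considerably, and any offset between them should be similar at rest and during contraction. Your assumption does not determine whether that offset exists, but the paired drop should be clear in both.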